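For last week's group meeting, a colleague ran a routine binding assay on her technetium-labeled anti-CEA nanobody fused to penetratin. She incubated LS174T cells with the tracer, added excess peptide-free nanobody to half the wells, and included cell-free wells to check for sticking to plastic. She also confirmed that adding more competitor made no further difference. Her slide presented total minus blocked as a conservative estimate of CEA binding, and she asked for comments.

The word "conservative" is unsupported. Peptide-free nanobody can also displace penetratin conjugate bound independently of the receptor, so her figure could be too high. Neither empty wells nor a competitor plateau would expose this.

She should rerun the assay beside matched CEA-negative cells, ideally a knockout, with blocked and unblocked wells for both lines. Subtracting the decrease on negative cells from the decrease on LS174T then estimates CEA binding. This adjustment remains unvalidated, though similar blocked readings on both lines would support it. Meanwhile, her slide should say "blockable binding."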